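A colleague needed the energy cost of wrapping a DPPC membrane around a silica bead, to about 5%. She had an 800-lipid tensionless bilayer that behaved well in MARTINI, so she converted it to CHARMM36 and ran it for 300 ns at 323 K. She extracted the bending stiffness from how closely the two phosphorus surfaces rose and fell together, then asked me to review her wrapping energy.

These correlations arise because leaflets undulate together below a decoupling wavevector, qd. That is 0.82 nm⁻¹ in CHARMM36 DPPC, against about 1.1 in MARTINI, so her converted box retains only two wavevector magnitudes below 0.9qd. They cannot determine three parameters, which leaves her wrapping energy unsupported.

She should rebuild with at least 1,800 lipids and sample well beyond 700 ns. With box side L and leaflet height cross-spectrum C, she should fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd, freeing qd alongside the bending modulus κ and tilt modulus κθ.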